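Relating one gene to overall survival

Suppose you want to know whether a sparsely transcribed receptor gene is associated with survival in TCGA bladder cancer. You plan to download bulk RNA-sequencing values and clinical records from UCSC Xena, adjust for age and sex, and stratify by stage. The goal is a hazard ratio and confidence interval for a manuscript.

Run this analysis on two separately processed quantifications. Standard pipelines can place about a third of patients on different sides of the median for a weak gene, and the same model can be null with one and narrowly significant with the other. A single download conceals this. The problem is known for LHFPL5 in lung adenocarcinoma and clear cell kidney cancer. Its wider reach is not established, nor is a safe TPM threshold.

1. Record which source is primary before examining outcomes.
2. Download the GDC STAR values, supplied as log2(TPM + 1), and the legacy RSEM values, supplied as log2(normalized count + 1). Neither needs another logarithm.
3. Match primary tumors by patient, retaining those with both values and complete clinical data.
4. Compute the Spearman correlation and the proportion who change sides of the median.
5. Within these patients, subtract each source's mean and divide by its standard deviation.
6. Fit the same Cox model to each, with identical patients, covariates and strata.
7. Report both hazard ratios per standard deviation, their 95% confidence intervals and the agreement statistics, identifying each pipeline.

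To put poor agreement in context, repeat the correlation for about 100 equally weak genes selected separately in each source, and for 100 well-expressed, variable genes. If the well-expressed genes disagree, recheck sample matching. Otherwise, similarly poor agreement in both weak sets favors low abundance as the explanation. If your gene is worse than nearly all of either set, inspect its annotation and coverage. Neither outcome reveals which source is more accurate.

When standardized values are nearly identical, one estimate and a sensitivity statement suffice. Matching conclusions show robustness to the processing tested, although replication needs another cohort. Significance in just one source does not establish that the estimates differ. In that event, retain the primary estimate, present the other beside it, and describe the finding as sensitive to the expression source.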